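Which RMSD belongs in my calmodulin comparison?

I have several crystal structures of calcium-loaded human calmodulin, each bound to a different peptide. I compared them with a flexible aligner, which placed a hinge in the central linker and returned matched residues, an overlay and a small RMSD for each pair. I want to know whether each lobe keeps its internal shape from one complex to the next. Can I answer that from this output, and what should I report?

A flexible aligner produces these numbers by matching similar stretches of chain, moving each block onto its partner independently, and measuring the distances that remain. The resulting RMSD describes agreement within blocks and leaves out most information about how the blocks are arranged.

That omission causes trouble when the task is to distinguish homologs from unrelated proteins. Unrelated structures also contain similar short pieces, so bending gives them low RMSDs too, even with few hinges allowed. For that task, you would keep the residue matches and score them with one rigid superposition of the unbent coordinates.

All your structures are human calmodulin, though, and you are asking about shape within each lobe. You have no decoys to reject, so the flexible output is appropriate. A single fit of the whole chain could be dominated by movement between the lobes and obscure your answer. Go ahead as follows.

1. Confirm that the blocks correspond to the two lobes. An extra hinge inside a lobe could absorb the very change you want to detect.

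2. Check that each residue is matched to the same sequence position in the other structure. The lobes resemble each other, so make sure they have not been swapped.

3. Use the residues resolved in all the structures, so that the comparisons cover the same atoms.

4. Report each lobe's RMSD after its own fit, calculated as √(Σdᵢ²/n), where dᵢ is the distance between matched Cα atoms and n is their number. Keep poorly fitting residues in the calculation.

5. Plot dᵢ along the sequence, because a small average can conceal one shifted loop.

6. Show the flexible overlay, give the residue ranges, and state that the lobes were fitted separately.

Small deviations throughout both lobes would support the conclusion that their backbones keep their shape across your complexes.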